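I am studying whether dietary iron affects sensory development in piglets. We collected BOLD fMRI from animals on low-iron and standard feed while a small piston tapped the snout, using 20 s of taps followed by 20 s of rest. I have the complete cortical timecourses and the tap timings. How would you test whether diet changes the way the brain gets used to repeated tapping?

I would build the analysis around what happens after tapping ends. Each tap's response finishes below baseline, dragging down the responses behind it, so the plateau reflects net area. For illustration, one second at 1 followed by three at −0.20 nets 0.40. Soften the tail to −0.14 and it nets 0.58, lifting the plateau nearly half with little onset change. Peak minus plateau would misread that as reduced adaptation.

1. Rescale to percent change from the last 4 s of rest, provided the trace has recovered.
2. Extract transient, sustained and offset means at 4–6, 12–20 and 26–30 s after onset. Piglet timing may differ, so verify these with both diets pooled.
3. Compare diets on each. Unequal transients suggest that responsiveness or gain contributes.
4. Retest the sustained difference in piglets with similar offsets, and fit sustained ~ diet + transient + offset.

Favor adaptation only if the difference holds with comparable transients and offsets. Both mechanisms may operate, and an altered undershoot could reflect either blood vessels or neurons, so it would not prove changed inhibition.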